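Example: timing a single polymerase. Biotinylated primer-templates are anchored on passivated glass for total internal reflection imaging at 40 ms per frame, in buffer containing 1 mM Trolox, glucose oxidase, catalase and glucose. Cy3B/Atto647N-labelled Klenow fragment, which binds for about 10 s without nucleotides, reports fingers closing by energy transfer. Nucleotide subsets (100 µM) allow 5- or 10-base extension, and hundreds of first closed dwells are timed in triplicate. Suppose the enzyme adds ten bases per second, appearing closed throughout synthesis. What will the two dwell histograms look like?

Each dwell begins when a bound polymerase closes and starts synthesis. Five or ten sequential additions, averaging 0.1 s each, take about 0.5 or 1 s. The enzyme then lacks the next correct nucleotide and should leave the fully closed state, ending the dwell.

Along the way, the enzyme could dissociate. Taking the 10 s binding time as a rough guide, only about 5% of short runs and 10% of long runs would be cut off. Dissociation would have to be several times faster during synthesis to reshape the histograms. A dye could also bleach, but with Trolox and oxygen scavenging these dyes should last well beyond a second, and dwells ending in signal loss can be separated from reopening. Finally, the camera could miss brief events, but typical dwells span 12 or 25 frames, so very few are left out.

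Both histograms should therefore be peaked and right-skewed, approximately gamma distributions. With one rate-limiting step per base, the 5-base histogram has a mean near 0.5 s, a peak near 0.4 s and a standard deviation near 0.22 s. The 10-base values are about 1.0, 0.9 and 0.32 s, making it broader in absolute terms but more symmetrical.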